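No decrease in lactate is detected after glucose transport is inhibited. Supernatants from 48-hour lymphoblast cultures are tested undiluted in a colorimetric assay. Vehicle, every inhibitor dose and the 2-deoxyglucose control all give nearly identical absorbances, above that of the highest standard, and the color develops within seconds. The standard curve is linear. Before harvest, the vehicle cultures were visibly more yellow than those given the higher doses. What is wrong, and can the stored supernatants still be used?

The assay is almost certainly saturated, and the stored supernatants should be usable once diluted. Lymphoblast cultures can reach 10 to 20 mM lactate in 48 hours, far above the range of most colorimetric kits, so even strongly inhibited samples give maximum color. The linear standards show that the reagents work, and the yellower vehicle cultures suggest that there is a real difference to find.

First, test one vehicle and one top-dose sample at 1:10, 1:30, 1:100 and 1:300 in assay buffer. Choose a dilution that puts both within the standards, and check that adjacent dilutions give the same concentration after correction. Then rerun the full set in duplicate. Include complete medium without cells at the same dilution and subtract its value, because serum contributes lactate. If that blank is also off scale, or the dilutions disagree, run samples without the enzyme mix to check for background color, and spike in a known amount of lactate to check recovery.

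Supernatants that were cleared of cells and frozen promptly, ideally at minus 80 °C, should be fine. Thaw them on ice, mix well and aliquot. LDH from serum or dead cells can interfere with some kits, so use a 10 kDa spin filter if the instructions call for it or recovery is poor. Repeat the cultures if the samples sat for long with cells in them or show microbial growth.

When interpreting the rerun, remember that inhibited cultures may have less lactate simply because they grew less. Normalize to the average viable cell number over the culture period if you have counts. If you don't, or want a cleaner measure, wash the cells and reseed equal numbers at about 1 million per mL in fresh medium with inhibitor or vehicle, ideally using dialyzed serum. Collect after four to six hours, before cell numbers diverge, and recheck the dilution, since those samples will contain less lactate.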